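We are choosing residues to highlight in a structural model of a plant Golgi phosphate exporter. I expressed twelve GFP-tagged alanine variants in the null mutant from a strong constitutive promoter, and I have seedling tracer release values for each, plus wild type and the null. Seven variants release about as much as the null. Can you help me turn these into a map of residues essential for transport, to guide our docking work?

High release can come from either too little or too much activity of a Golgi exporter. Without activity, phosphate apparently leaves by secretion. With heavy expression, traces of working protein probably export it at the plasma membrane. Your seven variants could therefore include both dead and fully active proteins, and docking against that map could target the wrong pocket.

Rebuild the variants and the unmutated fusion under the native promoter in the null, starting with those seven. Take at least two lines each and confirm roughly wild-type transcript levels. After two hours of loading and a cold wash, chase in unlabeled phosphate and compute medium counts over total counts in medium and tissue. Include wild type and null.

Provided the unmutated fusion restores normal efflux, mark a residue as important when its variant is present in the Golgi but still gives null-like release.

Keep the existing constructs for a separate test in wild-type leaves against empty vector, with nitrate release and surface imaging as checks. This tells you whether your exporter shows the overexpression effect, which is not universal. Good growth and crisp puncta cannot exclude it.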